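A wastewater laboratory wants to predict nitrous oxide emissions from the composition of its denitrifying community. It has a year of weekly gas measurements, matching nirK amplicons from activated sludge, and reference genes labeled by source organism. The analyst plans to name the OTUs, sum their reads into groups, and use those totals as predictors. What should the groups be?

Gene transfer and duplication put similar nirK sequences in unrelated organisms. A classifier votes by sequence resemblance, so one clade's votes divide among phyla. If none reaches the cutoff, the OTU becomes merely Bacteria, and unrelated OTUs merge into one predictor. Summing those votes by clade recovers the support.

Therefore, assign each reference copy a clade on a protein tree and prefix every rank, from `CladeX_Bacteria;CladeX_Phylum;` through genus. Reclassify, check errors on held-out references, and total the reads by clade and deepest supported taxon before fitting the emissions model.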